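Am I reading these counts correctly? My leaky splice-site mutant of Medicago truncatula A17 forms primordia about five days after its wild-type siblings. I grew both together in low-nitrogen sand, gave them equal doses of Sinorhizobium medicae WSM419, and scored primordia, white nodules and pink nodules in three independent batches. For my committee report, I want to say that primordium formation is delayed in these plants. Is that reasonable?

Your inoculum was WSM419, a highly compatible partner for A17, and that makes the straightforward reading reasonable.

An early lag in a leaky mutant deserves suspicion when the bacterium suits the host poorly, as S. meliloti 1021 does with A17. Such a pairing can exaggerate the delay while the controls look fine, and the remedy is to compare it with a highly compatible strain. Your plants are already late with the strain you would have turned to, so you need no extra inoculation for this report.

Analyze the counts as usual. Plot each class of structure per plant against time, compare the genotypes with batch as a blocking factor, and give the lag with its uncertainty, allowing for the spacing of your harvests. Then write, "Primordium formation was delayed by about five days relative to wild type after inoculation with WSM419."

That sentence describes the pairing you tested. It leaves room for infection threads or mature nodules to be affected as well, and your data support it as written.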